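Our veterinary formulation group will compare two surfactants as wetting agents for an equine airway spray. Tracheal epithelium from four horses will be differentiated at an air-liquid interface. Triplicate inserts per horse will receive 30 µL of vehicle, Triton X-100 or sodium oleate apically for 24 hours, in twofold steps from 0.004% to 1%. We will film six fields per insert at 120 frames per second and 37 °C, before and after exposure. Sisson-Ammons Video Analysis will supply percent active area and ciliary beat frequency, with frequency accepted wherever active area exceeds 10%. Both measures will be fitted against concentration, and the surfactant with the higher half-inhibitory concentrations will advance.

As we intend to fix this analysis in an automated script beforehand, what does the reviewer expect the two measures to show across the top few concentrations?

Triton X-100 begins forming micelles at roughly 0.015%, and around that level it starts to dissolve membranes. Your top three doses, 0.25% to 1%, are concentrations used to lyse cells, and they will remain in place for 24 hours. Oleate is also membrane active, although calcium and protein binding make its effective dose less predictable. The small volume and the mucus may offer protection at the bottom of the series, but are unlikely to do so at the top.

Much of the tissue will probably be dead there, but would the software report it as still? It derives both area and frequency from fluctuations in brightness. Loose cells and debris moving in the apical liquid could supply those, lifting a destroyed insert above 10% and giving it a believable frequency. Your acceptance rule would then be checking one false reading against another.

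I would therefore expect unreliable values at the top doses, with a real risk that area falls and then rebounds while frequency looks normal or even rises. An automated fit could assign the more destructive surfactant the higher half-inhibitory concentration.

Make survival the script's first decision. After filming, measure each insert's metabolic viability against its own horse's vehicle controls, and confirm low values by lactate dehydrogenase release. Using a cutoff fixed beforehand, label destroyed inserts cytotoxic and leave them out of both fits. Fit the survivors, including those with little active area, and count lethal doses against a surfactant when choosing which one advances.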